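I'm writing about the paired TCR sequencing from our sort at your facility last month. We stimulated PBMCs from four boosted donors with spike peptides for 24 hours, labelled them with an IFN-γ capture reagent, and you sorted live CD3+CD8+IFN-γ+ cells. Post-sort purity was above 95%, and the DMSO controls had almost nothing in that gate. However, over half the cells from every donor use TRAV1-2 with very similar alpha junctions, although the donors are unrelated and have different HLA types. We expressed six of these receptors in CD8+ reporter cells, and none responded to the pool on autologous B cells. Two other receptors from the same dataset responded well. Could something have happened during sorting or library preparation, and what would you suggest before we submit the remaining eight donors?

These are most likely MAIT cells activated as bystanders, rather than a sorting or library problem. MAIT cells are often CD8+ and use a nearly invariant TRAV1-2 alpha chain to recognise vitamin B metabolites on MR1, which explains the sharing across HLA types. Over 24 hours, IFN-γ from real spike-specific T cells sets off a cytokine loop that makes MAIT cells secrete IFN-γ too. DMSO wells lack that trigger and stay clean, and your two working receptors probably represent the true response.

You can check this in the existing data. Look for TRAJ33, TRAJ12 or TRAJ20, paired mainly with TRBV6 or TRBV20-1, and for KLRB1 and SLC4A10 if you have gene expression. Varied, largely donor-specific beta chains would support MAIT cells. Identical paired nucleotide sequences dominating every donor would instead suggest contamination, and we should then review the libraries. For functional confirmation, test the six reporters with 5-OP-RU on MR1-expressing cells, with and without MR1 blockade.

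For the remaining donors, I'd add Vα7.2 and CD161 antibodies and exclude cells that are both Vα7.2 positive and CD161 high. An MR1 tetramer loaded with 5-OP-RU is a more specific alternative. Avoid excluding on Vα7.2 alone, since some conventional T cells use it. Exclude γδ T cells too, as they respond in the same way. I'd also shorten stimulation to about six to eight hours, which suits IFN-γ capture and limits bystander activation. If you need 24 hours, these exclusions are essential even if you sort on CD137 with CD69 instead, because bystanders also upregulate CD69. HLA multimers are cleanest if you only need known epitopes.

Pilot this by flow on spare cells from one original donor before committing all eight. Expect less than half the previous yield, so plan on two to three times the input if available. The first four datasets remain useful once you flag the MAIT clonotypes. Prioritise expanded conventional clones for validation, since some other cells may also be bystanders.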